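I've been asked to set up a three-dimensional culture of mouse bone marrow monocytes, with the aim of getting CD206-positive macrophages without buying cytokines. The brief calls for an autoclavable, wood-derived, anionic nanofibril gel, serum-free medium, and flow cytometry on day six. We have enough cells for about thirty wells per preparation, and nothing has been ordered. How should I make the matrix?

I could satisfy that brief with at least three chemically different products. Whenever a specification names only a family, it assumes that the members are interchangeable, and living cells needn't agree. Matching one physical property leaves the rest of a surface free to vary.

In my case the family is "anionic", and its members carry carboxylate, sulfate or phosphate. If I take the usual carboxylated product and see little CD206, I may tell everyone that mouse cells need cytokines, when another gel might have served.

My reason for suspecting this comes from human blood monocytes. With stiffness and substitution similar, phosphorylated cellulose turns about four in five of them positive, carboxylated about two in five, and sulfated about one in four. Nobody knows why, so I can't assume that the order holds in mice.

I'll therefore make phosphorylated gel my first candidate and run carboxylated beside it, adjusting solids to match storage modulus at 37°C. Unstimulated and M-CSF/IL-4 wells will come from the same preparation. If the preference carries over, phosphate should give clearly more positive cells. I'll start that gel at 0.5% and barely dilute it, adding one part 10× PBS to 19 parts gel, followed by one part concentrated cells to 20 parts salted gel.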